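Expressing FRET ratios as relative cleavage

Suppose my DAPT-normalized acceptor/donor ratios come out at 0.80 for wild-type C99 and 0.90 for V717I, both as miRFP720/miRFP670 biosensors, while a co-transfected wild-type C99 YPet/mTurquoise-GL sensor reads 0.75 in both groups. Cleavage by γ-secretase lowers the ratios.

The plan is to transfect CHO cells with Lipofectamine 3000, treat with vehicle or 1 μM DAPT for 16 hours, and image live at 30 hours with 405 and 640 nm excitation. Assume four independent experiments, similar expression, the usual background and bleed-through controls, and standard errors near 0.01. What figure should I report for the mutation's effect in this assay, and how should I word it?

I'll follow a sensor molecule through the experiment. It is made in the ER, matures its fluorophores and travels to membranes containing γ-secretase. DAPT arrives 14 hours after transfection, so most sensor present at 30 hours has probably spent its life under treatment. With DAPT it stays largely intact, whereas with vehicle it may be cut and lose FRET. A few minutes of transfer to the microscope will barely change a balance built up over hours, and cleavage cannot reverse.

Could its bulky tags change that fate? They might affect trafficking, access to the enzyme or the signal lost per cut, so I wouldn't interpret 0.80 versus 0.75 across colours. But the mutant and its wild-type comparator carry the same miRFP pair, draw on similar biliverdin supplies and have their own DAPT references. To create a twofold difference, the tags would have to interact strongly with one conservative substitution inside the membrane, which seems unlikely.

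My molecule also shares the enzyme with the YPet sensor. If the mutant cells simply had much less γ-secretase available, that sensor's ratio would rise too. It reads 0.75 in both groups, which points to the substrate itself.

So I compare the drops from the inhibited baseline: 0.20 for wild type and 0.10 for V717I. Their ratio is 0.50, with a propagated standard error of roughly 0.06, and correcting for the internal control changes nothing. Because synthesis and degradation also shape these pools, this measures relative cleavage in cells rather than a catalytic rate constant.

I would report: "V717I reduced apparent γ-secretase cleavage of the C99 biosensor, measured as the DAPT-sensitive decrease in FRET ratio, to approximately 50% of wild type (standard error about 6 percentage points, four independent experiments), while cleavage of a co-expressed wild-type sensor was unchanged."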